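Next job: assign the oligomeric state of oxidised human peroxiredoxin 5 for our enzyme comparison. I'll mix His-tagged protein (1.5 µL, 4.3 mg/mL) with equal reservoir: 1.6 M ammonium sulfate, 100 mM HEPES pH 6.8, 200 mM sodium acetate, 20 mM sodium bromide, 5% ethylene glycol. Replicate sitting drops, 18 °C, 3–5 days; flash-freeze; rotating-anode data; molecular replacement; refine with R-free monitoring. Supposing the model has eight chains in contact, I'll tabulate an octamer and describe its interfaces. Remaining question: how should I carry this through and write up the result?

Don't tabulate an octamer from this model. Report eight chains in the asymmetric unit, if that is what they are, and assign the oligomeric state from a solution measurement. Peroxiredoxin 5 is normally a dimer, so the likeliest reading is four dimers packed together.

Could the contacts themselves justify an octamer? Every chain in a crystal touches its neighbours, and the asymmetric unit need not match the biological assembly. The drop starts at roughly 0.1 mM protein, but the crystal holds it at tens of millimolar, with ammonium sulfate approaching 1.6 M and favouring weak surface contacts. Replicate drops would reproduce the same packing, and a good R-free only shows that the model fits the diffraction data. Neither establishes that eight chains stay together in solution, and the mistake would put a fourfold error into the enzyme comparison.

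Finish the refinement, check the cysteine density to establish the oxidation state, and note whether any disulfides lie within or between chains. Generate symmetry mates and assess every interface with PISA, looking at buried area, conservation and whether the same dimer recurs four times. A closed assembly with extensive repeated interfaces would make an octamer a more serious candidate.

Then run SEC-MALS or analytical ultracentrifugation on the same oxidised preparation, in near-physiological buffer without reductant, at several concentrations. Expect roughly 36 kDa for a tagged dimer against roughly 145 kDa for an octamer. Compare reducing and non-reducing SDS-PAGE after blocking free thiols to identify covalent links. If the tag contributes to contacts, repeat the sizing without it.

Until then, the table entry should read “probable dimer; eight chains per asymmetric unit; solution state not yet measured.” Describe the recurring dimer interface as the likely biological one, and the others as crystal contacts unless the solution mass supports something larger.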